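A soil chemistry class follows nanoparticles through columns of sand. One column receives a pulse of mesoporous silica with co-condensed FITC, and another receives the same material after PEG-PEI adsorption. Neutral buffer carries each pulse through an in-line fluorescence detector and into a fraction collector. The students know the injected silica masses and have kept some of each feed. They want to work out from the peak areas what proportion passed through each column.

At flow rate q, a silica mass M produces a baseline-corrected peak area A = kM/q, where k is signal per unit concentration. At equal flow, it follows that

A(coated)/A(bare) = R × M(coated)/M(bare),

where R = k(coated)/k(bare). Comparing areas directly assumes that R is 1. Positive charge might suggest a larger value, yet PEG-PEI can push R down to roughly 0.05 to 0.2. Equal passage would then resemble severe retention. Support for that range is slim, so determine R from blank-corrected feed readings at matched silica concentration and gain.

Now factor k into dye content and emission per dye molecule. To make the second factor common, pool each column's fractions, adjust an aliquot to 1 M NaOH and rock overnight, dissolving the particles. To cancel the first, dilute each feed in blank column effluent and digest those standards identically. With excitation near 490 nm and emission near 520 nm, each feed yields its own slope. Hence

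C = (signal − blank)/slope, and proportion recovered = CV/M(injected),

where V is the pooled volume. This counts any detached dye too, so interpret very small recoveries cautiously.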